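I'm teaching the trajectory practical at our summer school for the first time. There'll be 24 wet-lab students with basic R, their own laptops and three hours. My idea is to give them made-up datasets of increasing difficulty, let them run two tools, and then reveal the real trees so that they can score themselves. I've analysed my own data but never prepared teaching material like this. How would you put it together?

Your plan is a good one. I would use three simulated datasets, have the students work in pairs, and run Slingshot and TSCAN, which both install from Bioconductor and accept the same input.

Make a straight path, a single fork, and a noisier tree with three forks and one rare branch. About 500 to 1,000 cells and 1,000 genes each keeps things quick on laptops. Splatter's path mode or dyntoy will generate them. Fix the seeds and check that the true branches are visible in PCA, because a simulator does not always produce the shape you requested. Splatter's branches can fold back near earlier ones as forks are added, so try another seed if the hard tree still overlaps beyond the first two components. Save each dataset with normalisation, PCA, clusters and a root already supplied, and keep the truth in a separate file.

For the three hours, I would allow:

- 20 minutes to introduce pseudotime and check the setup.
- 25 minutes to work through the straight path together.
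- 35 minutes for the fork, including its reveal.
- 15 minutes for a break.
- 45 minutes for the hard tree, varying the cluster number and root.
- 25 minutes for a mystery dataset of unrelated cell types, through which the tools will still draw a trajectory.
- 15 minutes to discuss what evidence would convince them in their own data.

Give them one R Markdown file that already runs, with only a few marked values to change. Have each pair sketch its predicted tree before every reveal, and supply a scoring function reporting the number of tips, branch agreement and Spearman correlation with true pseudotime along the longest lineage. A shared score sheet shows nicely how much their choices matter. Fast pairs can try a small real dataset.

Installation is the likeliest thing to eat your time. Send a setup script a week ahead, and keep a Posit Cloud project and precomputed results as backups. Recruit two helpers if you can, and rehearse with a wet-lab colleague, shortening the hard exercise if they overrun.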